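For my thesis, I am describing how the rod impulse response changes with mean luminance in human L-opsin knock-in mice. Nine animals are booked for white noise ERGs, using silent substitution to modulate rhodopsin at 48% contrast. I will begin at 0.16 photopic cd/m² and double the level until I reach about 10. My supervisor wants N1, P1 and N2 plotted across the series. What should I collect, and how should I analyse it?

Plan for rod curves that may end before your series does. From roughly 2.5 cd/m² upward, expect an early positive wave and a trough near 40 ms, resembling a negated cone response with little loss of size. Ordinary peak picking would turn that trough into a false rod N1.

To recognise it, collect two rhodopsin and two L-opsin runs per level at the same mean chromaticity, plus a steady background for noise. Cross-correlate all of them with the relevant pigment's excitation. Correlate the duplicates too, watching for poor agreement around 2.5 cd/m².

Next, label each rhodopsin response as rod-like, inverted or indeterminate. Base this on the noise and on signed correlations with your dimmest response and the sign-reversed L-opsin response from that level.

Measure only the rod-like group, taking N1 and N2 relative to the opening 6 ms, P1 relative to N1, and latencies from zero lag. Put inverted responses in another figure, without flipping them or plotting zeros. Because other groups' findings vary, establish any changeover from your own mice.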